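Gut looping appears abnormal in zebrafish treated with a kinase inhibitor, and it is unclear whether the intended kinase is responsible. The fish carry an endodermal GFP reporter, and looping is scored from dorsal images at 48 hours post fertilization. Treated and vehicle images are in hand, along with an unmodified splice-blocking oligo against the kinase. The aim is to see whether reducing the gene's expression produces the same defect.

Most people would first inject the morpholino into freshly fertilized eggs, and here that is the right choice.

Egg injection becomes a problem when the readout falls at about 6–8 days, by which time the oligo has largely lost its effect. For mid-intestinal targets at that age, larvae can be bathed in 20 µM ordinary morpholino from 24 hours before a challenge until its end, because pinocytic enterocytes absorb enough for partial knockdown. This assay, however, finishes at 48 hours. Injected oligo is normally still active then, and the embryo has no functioning gut through which to take up a bath. Proceed as usual.

1. Set up reporter crosses and collect the eggs promptly after spawning.
2. Calibrate the needle by measuring a droplet in mineral oil, aiming for about 1 nl.
3. Inject into the yolk at the one- to four-cell stage. Try several doses, such as 1, 2 and 4 ng, to find the lowest that works.
4. Inject siblings with equal amounts of a matched control oligo, and leave another group uninjected to reveal handling damage.
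5. Raise all groups at 28.5 °C. Record deaths, oedema and general delay, and reject doses that cause widespread toxicity.
6. At 48 hours, extract RNA from part of each group and run RT-PCR across the targeted junction to verify that correctly spliced transcript has fallen.
7. Image the remaining embryos and score looping blind to treatment. Match developmental stages, since a delayed gut can look unlooped.
8. Confirm any defect with a second, non-overlapping oligo and with mRNA rescue or a mutant.

A confirmed defect resembling the drug's supports the kinase as the relevant target. If looping stays normal, consider residual protein or maternal product, which a splice blocker does not remove, before concluding that the inhibitor acts elsewhere.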